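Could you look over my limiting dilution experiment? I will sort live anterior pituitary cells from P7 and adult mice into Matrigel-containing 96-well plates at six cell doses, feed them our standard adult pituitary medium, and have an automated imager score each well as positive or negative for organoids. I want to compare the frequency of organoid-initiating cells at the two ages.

Add a second medium before you sort. The many supplements in the adult recipe hold neonatal cells back, so wells containing capable cells will score negative and the ages will look misleadingly alike.

Plate every dilution series twice, once in your standard medium and once in its base with just RSPO1, EGF, p38 inhibitor and cholera toxin at your usual doses. Fit frequencies separately, taking the leaner medium as your main comparison. Expect a much higher pup frequency and little adult change. Verify both, since this recipe has had little independent testing.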